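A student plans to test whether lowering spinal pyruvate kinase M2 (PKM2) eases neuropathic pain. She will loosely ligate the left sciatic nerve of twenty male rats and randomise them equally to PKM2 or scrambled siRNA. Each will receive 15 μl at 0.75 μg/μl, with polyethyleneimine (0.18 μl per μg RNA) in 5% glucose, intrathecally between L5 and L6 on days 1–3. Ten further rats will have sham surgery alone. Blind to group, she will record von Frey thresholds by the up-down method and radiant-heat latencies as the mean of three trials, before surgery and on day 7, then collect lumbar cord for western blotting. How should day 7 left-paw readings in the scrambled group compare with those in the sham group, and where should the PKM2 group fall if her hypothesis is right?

I start with what loose sciatic ligation normally does by day 7: the affected paw withdraws from lighter touch and withdraws sooner from heat. Sham rats should be at or near their baseline by then, and scrambled siRNA should not prevent the hypersensitivity.

Could the injections dull sensation or weaken withdrawal, so that I mistake impairment for relief? Each dose contains about 11 μg of RNA and 2 μl of polyethyleneimine reagent in an ordinary intrathecal volume, delivered below the end of the cord. The last comes four days before testing. More importantly, both ligated groups receive the same punctures, carrier and RNA load. False relief would need a lasting deficit peculiar to the PKM2 sequence. I cannot strictly exclude that, but mature neurons rely mainly on PKM1, so partial PKM2 knockdown seems unlikely to disable the reflex. Normal gait and right-paw responses would be a simple reassurance.

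I also wonder whether knockdown will last until day 7. It may be waning, but siRNA effects commonly persist for several days, protein recovery lags behind the message, and dosing covers the period when spinal sensitisation is developing. I would expect this at most to trim the benefit, and her western blot will show whether PKM2 is still reduced.

So I expect the scrambled group to have clearly lower left-paw von Frey thresholds and shorter radiant-heat latencies than the sham group. If her hypothesis is right, the PKM2 group should have higher thresholds and longer latencies than the scrambled group, most likely falling between scrambled and sham, with less PKM2 on the blot than the scrambled rats. PKM2 versus scrambled is the comparison that tests her idea, and the design supports it. Because dosing starts on day 1, that result would show reduced development of neuropathic hypersensitivity.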